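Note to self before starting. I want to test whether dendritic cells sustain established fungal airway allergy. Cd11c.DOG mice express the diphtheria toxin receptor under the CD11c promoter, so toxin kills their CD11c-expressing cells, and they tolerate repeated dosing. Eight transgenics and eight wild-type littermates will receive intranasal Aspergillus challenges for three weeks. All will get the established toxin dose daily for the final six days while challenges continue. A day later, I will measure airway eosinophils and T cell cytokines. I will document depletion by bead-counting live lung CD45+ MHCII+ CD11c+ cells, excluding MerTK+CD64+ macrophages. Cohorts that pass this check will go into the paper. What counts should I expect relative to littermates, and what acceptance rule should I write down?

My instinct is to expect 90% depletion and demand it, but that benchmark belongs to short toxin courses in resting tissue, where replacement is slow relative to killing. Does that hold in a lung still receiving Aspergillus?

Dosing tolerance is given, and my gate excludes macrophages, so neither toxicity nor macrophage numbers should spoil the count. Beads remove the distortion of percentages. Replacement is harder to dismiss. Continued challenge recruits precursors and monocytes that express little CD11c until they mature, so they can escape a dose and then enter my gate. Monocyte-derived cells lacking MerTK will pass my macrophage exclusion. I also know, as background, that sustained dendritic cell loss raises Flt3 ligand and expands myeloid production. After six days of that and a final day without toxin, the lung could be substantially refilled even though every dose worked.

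Would the replacements be the same cells that I killed? Many would be CD64-positive inflammatory dendritic cells, whereas the losses would fall heavily on established conventional ones. My gate adds the two together, and nothing caps the newcomers at littermate levels when recruitment continues and myeloid supply is rising. If, for illustration, conventional cells dropped from 60 to 15 while inflammatory cells rose from 40 to 85, I would count 100 in both genotypes. I cannot calculate the real balance, but I should plan for little or no fall in the total even when depletion works. Any cutoff on that total could discard a sound cohort.

I will therefore add XCR1, CD11b, Mgl2 and CD26 to the panel and separately bead-count XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ inflammatory cells, setting the boundaries on challenged littermates. I expect the first two to fall and the third to rise.

My written rule is that a cohort passes if mean cDC1 and Mgl2+ cDC2 numbers are each at most half those of toxin-treated littermates, a threshold chosen by judgment before seeing outcomes. Totals will be reported but will not decide acceptance. Since alveolar macrophages also express CD11c, I will attribute any change in allergy to CD11c-expressing cells collectively.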